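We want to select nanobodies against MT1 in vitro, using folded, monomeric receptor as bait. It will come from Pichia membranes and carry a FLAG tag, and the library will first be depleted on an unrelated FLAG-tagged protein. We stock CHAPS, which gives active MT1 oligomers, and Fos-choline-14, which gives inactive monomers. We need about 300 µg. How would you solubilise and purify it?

Tag binders are the usual fear in such a selection, but your depletion step already addresses them. I would think harder about the fact that your two requirements are met by different detergents, which makes their proportions important. When fold is precious, people pour in the gentler one and cut back the other. However, gentleness probably comes in part from leaving proteins embedded in shared scraps of membrane, and a mixture dominated by that detergent can behave much as it does alone.

For MT1, a four- to fivefold excess of CHAPS produces oligomers or aggregates. Such bait could pass a ligand-binding test while hiding some receptor surfaces and favouring weak binders through multiple contacts.

Use both detergents, with Fos-choline-14 at least matching CHAPS by weight at every stage. Just 0.1% CHAPS preserves binding. That is well under its critical micelle concentration, which is fine because the micelles come from Fos-choline-14. Start with about 200 mg of membrane protein at 2 mg/mL, in 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM D600, with cholesteryl hemisuccinate at a tenth of the detergent weight. Extract for five minutes in 0.25% Fos-choline-14 and 0.1% CHAPS, and ultracentrifuge. Keep 0.1% of each through the anti-FLAG and size-exclusion columns. Take only the monomer fractions, and measure their binding capacity, since only about a tenth may appear active.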